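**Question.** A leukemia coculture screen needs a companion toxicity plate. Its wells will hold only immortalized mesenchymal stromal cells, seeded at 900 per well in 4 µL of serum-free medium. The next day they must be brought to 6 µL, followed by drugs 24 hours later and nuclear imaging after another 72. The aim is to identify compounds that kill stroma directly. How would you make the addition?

**Model answer.** Adding liquid to an established layer matters when counting depends on that layer staying flat. In cocultures, primary leukemia cells delivered in fresh medium can detach the stroma, lowering its count without any drug. The mechanism is unknown, but delivering them in stromal-conditioned medium reduces the problem.

That failure requires the leukemia cells. This plate has none, and stroma-only wells remain intact under these conditions.

I would therefore gently dispense 2 µL of fresh serum-free medium into each well, dose on schedule, and express stromal counts relative to the vehicle wells. No conditioning is needed.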